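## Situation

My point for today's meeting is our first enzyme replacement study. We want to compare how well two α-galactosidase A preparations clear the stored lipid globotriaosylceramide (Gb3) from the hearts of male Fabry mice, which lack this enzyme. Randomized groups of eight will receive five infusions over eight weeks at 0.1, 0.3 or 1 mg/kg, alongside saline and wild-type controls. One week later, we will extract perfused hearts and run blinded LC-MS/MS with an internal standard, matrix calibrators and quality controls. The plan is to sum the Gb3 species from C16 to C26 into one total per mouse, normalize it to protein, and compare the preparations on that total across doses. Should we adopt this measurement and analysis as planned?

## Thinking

Your comparison depends most on whether one total fairly represents clearance, so I would start by supposing that it doesn't. Gb3 species differ in acyl chain, and their proportions can differ between cell types. If one preparation reached mainly endothelium and the other reached more myocytes, they might clear different species yet leave similar totals. An abundant, resistant species could also obscure a large change in a minor one.

How much would that damage your conclusion? Both preparations remove the same terminal galactose, whatever the chain, and nothing you describe suggests opposing substrate preferences. Different delivery is possible, but you are asking how much stored lipid remains in the heart. Equal totals would still answer that correctly, and clearing a minor species should count for little on that question. The individual peaks will also remain in the data. The case for the sum is therefore stronger than the case for splitting it into many endpoints with eight mice per group.

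The assay could distort the sum if long and short chains respond differently. However, the same weighting applies to both arms, so a misleading ranking would require substantially different residual compositions as well. With an internal standard, matrix calibrators and quality controls, I see little reason to expect that.

Blood contamination could mimic tissue storage, but perfusion deals with it. Residual enzyme could digest Gb3 during preparation, but it works best at acidic pH with an activator or detergent, and organic extraction stops it. Finally, both preparations might clear nearly everything, concealing a difference. Your tenfold dose range makes that unlikely at every dose, and the saline and wild-type groups will show where each result lies between untreated and normal. Sampling at one week includes some reaccumulation, but that is part of useful performance at roughly fortnightly dosing.

None of these objections holds up well enough to change the study. I am confident in recommending that you adopt the measurement and analysis as planned.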